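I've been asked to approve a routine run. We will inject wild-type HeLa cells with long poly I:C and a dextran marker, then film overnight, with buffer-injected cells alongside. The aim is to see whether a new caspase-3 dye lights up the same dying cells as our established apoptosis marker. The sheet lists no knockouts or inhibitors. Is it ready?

Needle injury might let dye in, but the buffer injections will reveal that.

I also notice that one treatment sets off several pathways, and a contributor that matters only under strain is easily underrated. Loss of the export protein SEC23A, for instance, hardly shows until cells have plenty of cargo to ship. Here, endosomal signalling through TRIF kills little until PKR depletes the caspase-8 inhibitor cFLIP, so crediting the death solely to cytosolic sensors would be wrong.

That error requires a claim about sensors, though, and we are comparing two stains in the same cells. The cooperation will very likely occur, and it ends in caspase-dependent apoptosis, which is all we need. I'll approve the sheet unchanged, and score agreement between the dye and the marker cell by cell.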